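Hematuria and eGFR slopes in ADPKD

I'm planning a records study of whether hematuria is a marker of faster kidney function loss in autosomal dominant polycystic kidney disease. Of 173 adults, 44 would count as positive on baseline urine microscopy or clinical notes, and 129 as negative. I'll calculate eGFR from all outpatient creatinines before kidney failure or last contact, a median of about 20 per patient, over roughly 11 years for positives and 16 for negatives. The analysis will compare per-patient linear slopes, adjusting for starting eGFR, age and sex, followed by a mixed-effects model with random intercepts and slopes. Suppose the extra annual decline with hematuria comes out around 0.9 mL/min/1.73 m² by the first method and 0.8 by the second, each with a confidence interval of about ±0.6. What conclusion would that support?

I follow each creatinine into an eGFR and then a slope, and ask which values get left behind. Positives stop contributing about five years earlier, so could dropout manufacture the difference? Someone declining quickly reaches kidney failure sooner, but their decline is already recorded, and shortening a roughly straight line does not steepen it. The mixed model also accommodates dropout predicted by observed eGFR. Unrecorded deterioration among departing positives would tend to hide a difference. To create one, negatives would need substantial unrecorded deterioration, which seems unlikely with 16 years of observation.

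I also consider curvature, since eGFR can plateau before falling and positives might simply be further along. Adjusting for starting eGFR and age addresses much of that, and any remainder would still be prognostic information. With about 20 values over a decade or more, and agreement between two differently weighted methods, a few unstable slopes are an unlikely explanation.

I would conclude that baseline hematuria marks faster kidney function loss in this cohort, by about 0.8–0.9 mL/min/1.73 m² annually, with plausible values of roughly 0.2–1.5. That does not show that bleeding causes the loss, or that it adds information beyond kidney volume or genotype.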